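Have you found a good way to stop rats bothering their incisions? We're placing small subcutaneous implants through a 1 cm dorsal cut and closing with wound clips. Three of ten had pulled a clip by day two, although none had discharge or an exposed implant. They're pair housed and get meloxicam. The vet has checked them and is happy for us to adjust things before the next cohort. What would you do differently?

I'd switch to a buried subcuticular closure, which leaves nothing for the rat or its cage mate to grab. For a 1 cm cut, two or three interrupted 5-0 absorbable monofilament stitches with buried knots are enough. Add a thin film of tissue adhesive if needed, since a blob invites chewing.

Put the incision where the mouth can't reach, near the shoulder blades if the study allows, and make the pocket long enough that the implant sits at least 1 cm from the wound. Clipper rash and dried antiseptic can both provoke grooming, so shave gently and wipe off the residue.

Keep the meloxicam, giving the first dose before surgery, and ask the vet about adding local bupivacaine and covering the first two to three days. I'd keep them paired too, reuniting them once both are fully awake. A few minutes of video will show whether a cage mate is responsible, in which case a perforated divider for a few days helps. Nesting material and chew items give them something else to do.

If you prefer clips for speed, evert the edges, avoid overtightening, and check that they don't catch on hoppers or shelters. Look at the wounds twice daily for three days, and call the vet for gaping, swelling or discharge. Use the same closure across groups, because it can affect local inflammation.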